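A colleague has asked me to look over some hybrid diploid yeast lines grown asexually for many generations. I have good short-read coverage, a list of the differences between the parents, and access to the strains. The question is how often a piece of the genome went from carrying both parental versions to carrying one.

These genotypes come from piles of overlapping reads, so one alignment mistake can make a few neighboring SNPs look homozygous together. Even 70x with unique mapping and indel realignment leaves that possible. I'll therefore require ten SNPs per tract and leave smaller ones, especially pairs and triplets, uncounted unless separately verified. Since the evidence for exactly ten is slim, I'll sequence whole four-spore tetrads from several of these lines. Real losses must come out 4:0, and I'll set my final minimum where every tested tract with that many markers or more does.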